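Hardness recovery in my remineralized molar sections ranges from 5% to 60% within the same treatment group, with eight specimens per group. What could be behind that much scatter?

My best bet is that the lesions differed before treatment. Molars vary with donor, fluoride history and enamel depth, and shallow lesions recover proportionally more than deep ones. In rough order, I'd consider these causes:

- Starting lesions vary. Prepare about 50% extra, keep those within 10 to 15% of the mean demineralized hardness, and balance groups on that value.
- Indent position or surface quality varies. Enamel softens towards the dentine, and rough or tilted surfaces distort readings. Polish before demineralizing, then average at least five indents at a fixed location, load and hydration.
- The calculation amplifies noise. Recovery is divided by hardness lost, so lightly softened specimens swing widely. Use each specimen's own baselines and report absolute hardness too.
- Growth is patchy. Give each specimen its own vial, with equal exposed area, fresh solution daily and no trapped bubbles.

To separate these, plot recovery against initial hardness loss, marking tooth and batch, then re-indent the best and worst specimens. A trend suggests the lesions, though shared measurement error can contribute. Wide scatter within one specimen suggests measurement or patchiness, which SEM can distinguish.

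Keep all eight in the analysis, with lesion hardness as a covariate. Next time, split each tooth across treatments, and if scatter persists, use 12 to 15 per group or switch to bovine enamel.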